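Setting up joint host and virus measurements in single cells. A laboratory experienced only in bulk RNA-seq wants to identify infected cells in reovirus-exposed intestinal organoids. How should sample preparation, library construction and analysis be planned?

Plan around the fact that mammalian reovirus mRNAs have no poly(A) tail, so standard oligo-dT libraries detect them poorly. For a laboratory new to single cells, I'd use 10x Flex with custom viral probes, run through a core. It doesn't depend on poly(A), and fixation lets you collect samples on different days and process them together. It does require human or mouse organoids.

- Start with a flow pilot, staining for a nonstructural protein such as σNS or µNS. Choose conditions giving roughly 10 to 30% positive cells before much death, and use three independent organoid preparations with matched mocks at an early and a later time, such as 8 and 24 hours.
- Remove the matrix in the cold, wash thoroughly and dissociate with TrypLE for about 10 to 15 minutes at 37°C. Filter at 40 µm, aim for over 80% viability and fix promptly, ideally around a million cells per sample. Confirm inactivation with your biosafety officer before transfer.
- Design two or three probe pairs for each of several segments, matched to your strain's positive-sense RNA. Aim for 5,000 to 10,000 cells per sample and about 20,000 read pairs per cell, and test one exposed and one mock sample first.
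- Add the viral probes to the Cell Ranger probe set and reference. Keep mitochondrial filters lenient initially, remove doublets and exclude viral genes from clustering.
- Call infection from counts across several segments that clearly exceed the ambient level in that sample's empty droplets. Mocks alone miss RNA leaked from dying cells, so also check your positive fraction against flow.
- Compare infected, bystander and mock cells within each cell type by summing counts per replicate, then use DESeq2 or edgeR as you would for bulk data.

If you need viral sequence variation or use another host species, choose 10x 5′ with virus-specific reverse transcription primers spiked in. If you only need average responses, bulk rRNA-depleted sequencing of sorted antigen-positive and negative cells is cheaper.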